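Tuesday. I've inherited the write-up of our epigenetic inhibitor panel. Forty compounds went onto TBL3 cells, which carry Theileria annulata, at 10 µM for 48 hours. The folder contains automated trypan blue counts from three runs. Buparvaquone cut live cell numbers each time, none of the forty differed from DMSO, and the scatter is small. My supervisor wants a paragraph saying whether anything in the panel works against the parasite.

If I dashed off "all forty are inactive," I would be reporting on an organism that nobody counted. One of them could have reduced the parasite about as well as buparvaquone and still left TBL3 dividing at its usual rate. The good control only shows that cell counts detect buparvaquone's kind of action.

What I can write today is "no effect on host growth; antiparasitic activity not determined."

To answer the actual question, I need to repeat the treatment for the whole panel, keeping DMSO and buparvaquone (50 ng/mL), and stain with DAPI and anti-H3K18me1. Scoring cells as infected or clear would hide smaller schizonts, so I'll count parasite nuclei in each cell, covering at least 50 cells per condition in three experiments.

Then I'll plot 1 − (treated mean / DMSO mean) against relative host number. Any compound whose reduction exceeds three DMSO standard deviations, with host numbers intact, is a host-sparing hit. I'd retest it at lower concentrations and in a second infected line, checking by DAPI that the nuclei are really gone and haven't merely lost the histone mark.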